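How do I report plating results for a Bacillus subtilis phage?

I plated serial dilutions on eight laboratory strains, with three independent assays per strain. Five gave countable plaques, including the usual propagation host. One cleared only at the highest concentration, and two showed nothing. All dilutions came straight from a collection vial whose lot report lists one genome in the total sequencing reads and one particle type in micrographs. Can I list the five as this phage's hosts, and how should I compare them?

Yes, list those five. Attribution becomes a problem when a stock's only evidence of purity is repeated plaque picking, which can leave two unrelated phages together and so combine their host ranges. Your lot has already been checked by sequencing and microscopy, and you assayed it directly. It needs no extra workup, so go ahead with the usual efficiency of plating calculation.

1. For each strain and assay, choose plates with well-separated plaques, roughly 30 to 300 on a standard plate. Confirm that the lawns without phage grew evenly and had no plaques.

2. Calculate the titer in plaque-forming units per milliliter as plaque count / (milliliters plated × dilution). Express the dilution as a fraction, so a thousandfold dilution is 0.001.

3. Divide each strain's titer by the titer on the propagation host in the same assay. This is its efficiency of plating, and the propagation host has a value of 1 by definition.

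4. Give all three values for each strain, along with their geometric mean. Avoid ranking strains whose differences are no larger than the variation between assays.

5. Record the strain that cleared only at the highest concentration as showing clearing without individual plaques. Concentrated lysate can kill cells without productive infection, so leave it off the list of confirmed hosts.

6. Record the remaining two as having no detectable plaques. For these, calculate a detection limit from the titer that one plaque on the least diluted plate would represent, divided by the titer on the propagation host.

7. State the medium, temperature, incubation time and strain identifiers, and cite the lot number and its report.

You can then write that the phage formed plaques on five of the eight strains under the conditions tested, with the efficiencies shown in your table.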